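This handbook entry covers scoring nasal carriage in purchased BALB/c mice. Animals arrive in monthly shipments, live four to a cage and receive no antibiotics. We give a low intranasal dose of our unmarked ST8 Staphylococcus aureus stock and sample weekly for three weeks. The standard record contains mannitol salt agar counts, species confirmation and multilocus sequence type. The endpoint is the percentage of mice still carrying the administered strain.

Scoring every ST8 culture as a success could give 100% colonization when the true figure is zero. Mice can arrive with their own ST8 S. aureus and yield only that strain afterward.

1. Culture noses and feces from every shipment before dosing, and freeze any isolates. Shared types are known only from incidental observations, so check each delivery yourself.
2. Exclude or separate carrier cages, because residents may block the inoculum. Cage shams from the same shipment separately and check that they stay negative, because screens miss some carriers.
3. Sequence the spa repeat region of recovered colonies, the stock and any residents. This is the decisive step, since spa can separate strains within ST8. A mismatch points to another strain.
4. Confirm matches by whole-genome comparison or a validated strain marker if residents share the spa type or baseline status is unknown, because spa alone cannot settle those cases.
5. Type fourteen random colonies per mouse, which detects a 20% minority about 95% of the time.
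6. Score only mice with confirmed inoculum. Multiply total CFU by the matching fraction so that residents do not inflate the burden.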